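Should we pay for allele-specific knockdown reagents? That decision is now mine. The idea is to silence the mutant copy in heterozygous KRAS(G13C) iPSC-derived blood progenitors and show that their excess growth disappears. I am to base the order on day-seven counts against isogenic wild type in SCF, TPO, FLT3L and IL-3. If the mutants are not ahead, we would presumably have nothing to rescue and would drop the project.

First I must compare the genotypes in SCF/FLT3L with and without IL-3. Without it, these mutants cycle more and die less than wild type. With it, they yield fewer cells than wild type, so our planned counts could cancel a sound project. Since labs get differing results, I will check our pair over three differentiations, recording viable number, EdU incorporation and Annexin V/7-AAD separately for each medium. I expect a mutant lead only without IL-3. On seeing that, I will order the reagents and run the knockdown in SCF/FLT3L.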